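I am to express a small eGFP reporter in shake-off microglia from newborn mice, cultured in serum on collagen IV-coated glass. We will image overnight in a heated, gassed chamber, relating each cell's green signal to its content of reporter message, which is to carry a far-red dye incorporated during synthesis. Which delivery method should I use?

Keeping the cells alive on the stage shouldn't be difficult, given the chamber. My instinct is mRNA transfection, the customary route into cells thought to resist vectors, and choices made on reputation can overlook an easy exception. These cultures may offer one: ordinary single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can give low, even expression in two days. Results vary among labs, so anyone using it should pilot it.

But I can only be missing that shortcut if my cargo can be supplied as DNA. This message has to be labelled as it is made in the tube, and a transcript made in the nucleus would carry no dye. I'll order capped, polyadenylated, labelled mRNA and transfect it as usual.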